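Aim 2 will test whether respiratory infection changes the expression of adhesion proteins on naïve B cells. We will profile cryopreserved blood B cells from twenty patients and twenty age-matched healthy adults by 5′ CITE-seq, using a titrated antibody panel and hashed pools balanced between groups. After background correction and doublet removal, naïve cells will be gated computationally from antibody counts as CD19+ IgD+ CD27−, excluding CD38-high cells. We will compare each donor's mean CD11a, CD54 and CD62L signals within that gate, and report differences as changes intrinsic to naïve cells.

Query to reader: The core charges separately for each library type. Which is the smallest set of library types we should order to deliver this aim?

Both my gate and my readout come from antibody counts, so the surface library alone looks tempting. In the usual 5′ chemistry, hashtags are captured in that same library, and cells can be called from those counts. I need to work out whether the gate would hold the same kind of cell in both groups.

Balanced pools take care of run effects, and age is matched. Freezing and thawing can lower CD62L, but comparable handling should affect both groups similarly, and another library would not restore shed protein. Background and doublets are already addressed.

What does differ is the cells' recent history. Infection can expand activated and atypical B cells that retain IgD, lack CD27 and are not CD38-high. Some IgD-positive memory cells also lack CD27, although reports disagree on how common they are among cells gated as naïve. All would pass my gate, and their adhesion profiles can differ from those of resting naïve cells. A larger minority of them in patients would shift the donor mean even if no naïve cell had changed. Applying an identical gate to healthy donors would not expose that, yet I intend to call the difference intrinsic.

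Could one extra library settle it? Receptor sequences would reveal somatically mutated memory cells, which can look nearly naïve by RNA. But recently activated and atypical cells may be unmutated, so I also need expression profiles to recognise their ITGAX, TBX21 and FCRL5 programme. The stated antibodies cannot do that without gating on my own outcomes. Each library therefore catches contaminants the other misses.

I would order three library types: antibody capture including hashtags, 5′ gene expression and BCR V(D)J. Within the gate, I would compare adhesion proteins only on unmutated, unswitched cells outside the atypical and memory clusters. A composition shift is a risk rather than a certainty, but I am fairly sure the intrinsic claim needs all three.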